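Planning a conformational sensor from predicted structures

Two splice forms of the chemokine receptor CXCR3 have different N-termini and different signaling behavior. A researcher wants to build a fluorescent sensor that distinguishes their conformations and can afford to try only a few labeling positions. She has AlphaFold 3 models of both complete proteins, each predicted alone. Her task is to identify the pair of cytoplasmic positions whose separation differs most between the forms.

Labeling sites should be chosen from predictions made without the C-terminal tail. When no effector is supplied, AlphaFold 3 may lodge this disordered segment in the cavity used by G protein or arrestin and arrange the helices around it. Ranking distances in the existing models could therefore yield a sensor for a movement that the program created. Neither ignoring low-pLDDT residues nor deleting them from finished models undoes that arrangement.

1. Examine the original models with their tails shown. Count insertions and compare the opening with and without them. No dependable general figure exists for this bias.

2. Place a shared sequence boundary just after helix 8, using known structures and the decline in pLDDT. Confirm in trial predictions that the helix stays folded and that a neighboring boundary gives similar geometry.

3. Prepare a separate input for each form with its mature N-terminus, omitting any signal peptide.

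4. Predict five models from each of 20 seeds per form, noting when the N-terminus occupies the ligand pocket.

5. Calculate the Cα separations of generic positions 3.50 and 6.36 and of 5.58 and 8.47, plus two spanning the ligand pocket. Display each pair as a two-dimensional histogram with experimental active and inactive references.

6. Set these against equally sampled full-length ensembles. An opening that goes away was probably tail-driven. One that stays may arise from N-terminal docking or training bias.

7. Compare the two tailless forms, and select accessible labeling positions whose separation differs consistently across seeds. If none does, the models offer no basis for preferring a pair.

The sensor then tests the prediction, whose frequencies should not be read as populations in a membrane. The experimental protein can keep its tail, which may carry real regulation that the shortened models omit.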